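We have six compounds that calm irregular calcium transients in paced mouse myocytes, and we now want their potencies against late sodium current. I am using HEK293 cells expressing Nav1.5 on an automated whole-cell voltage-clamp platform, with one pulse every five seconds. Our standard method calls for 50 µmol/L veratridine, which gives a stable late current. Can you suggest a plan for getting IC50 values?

Your late signal comes directly from channels that veratridine keeps open, so a substantial number must be modified to give a measurable current. Micromolar dosing becomes a problem in intact, paced myocytes, where longer depolarizations and accumulating sodium amplify a small current into calcium overload. Those experiments call for titration from nanomolar levels. Your platform fixes voltage and dialyzes sodium, so that amplification is absent and you should keep the standard 50 µmol/L.

Record a baseline, apply veratridine until the current settles, and add ascending concentrations of one compound per well while holding veratridine constant. End with a full sodium channel block to define the background. Include time-matched vehicle wells to follow rundown, and exclude cells with unstable seals or access resistance.

Measure background-subtracted current in the same late window of each pulse. Calculate inhibition as 1 − (current with compound)/(current in veratridine before compound), and fit a Hill curve against concentration to obtain each IC50. Measure peak current too, so that you can judge whether any compound prefers the late component.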